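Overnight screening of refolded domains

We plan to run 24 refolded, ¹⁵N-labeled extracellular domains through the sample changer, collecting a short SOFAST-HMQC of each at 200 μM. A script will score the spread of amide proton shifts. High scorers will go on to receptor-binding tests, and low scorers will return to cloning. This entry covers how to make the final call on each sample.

Poor amide dispersion can depend on sample conditions. Refolded TGM-D1 looks mostly random-coil by HSQC, yet shows many dispersed peaks at 20 μM in 10 mM CHAPS. For SOFAST screens of other domains, start as follows.

1. Dilute low scorers to 20 μM and step CHAPS to 10 mM, since neither change is proven sufficient alone.
2. Check for recovery with a long HSQC, because dilute samples give weak signals.
3. Test binding by adding 1.2 equivalents of unlabeled domain to labeled receptor without detergent, because negatives in CHAPS can mislead. Compare intensities and shifts with a nonbinding control.
4. Send domains for reworking only if their peaks stay clustered.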